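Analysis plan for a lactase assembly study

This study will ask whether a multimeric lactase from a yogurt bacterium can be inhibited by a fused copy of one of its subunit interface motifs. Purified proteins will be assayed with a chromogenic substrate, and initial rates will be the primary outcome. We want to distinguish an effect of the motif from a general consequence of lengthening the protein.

The designated negative control will be a scrambled tail with the native motif's composition and an identical linker. We will not assume that an interface-breaking substitution makes a tail harmless. In caspase-9, F404D disables the native dimer interface, while a fused motif containing it still fully inhibits the full-length uncleavable enzyme on Apaf-1 apoptosomes. Scrambling the motif leaves activity intact on purified apoptosomes. Because neither behavior is established for lactase, our scramble must qualify in our own assay.

Unfused, native-tail and scrambled-tail proteins will be measured in the same run at equal concentrations, with identical enzyme form, activating ions and buffer. Each rate will be expressed as a fraction of the unfused rate. The control will qualify if its fraction is one within assay precision, and it will be retested after any change in those conditions.

Inhibition by a point-mutant tail, if one is added later, will not by itself count as evidence of a fusion artifact. We will conclude that inhibition is sequence-dependent when the scramble qualifies and the native tail clearly lowers the rate.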